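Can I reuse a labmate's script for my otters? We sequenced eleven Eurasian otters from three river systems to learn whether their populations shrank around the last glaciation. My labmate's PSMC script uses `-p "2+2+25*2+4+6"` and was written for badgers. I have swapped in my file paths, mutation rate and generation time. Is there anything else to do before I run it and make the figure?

Add a run with the unsplit pattern, `"4+25*2+4+6"`, for every otter. Your script splits the first interval, which can erase a false recent peak in one animal and create one in another. Run `"1+1+1+1+25*2+4+6"` too, with other settings unchanged, but remember that two split runs agreeing cannot clear splitting of blame.

Plot each otter's three curves together. Wherever a lone recent step sticks up, divide its effective size by that of the taller adjacent step. Take whichever pattern gives that animal the least extreme spike, even if the otters end up with different patterns. Leave rises covering several steps alone, default to unsplit when everything is clean, and call a spike present in all three unresolved.

Make sure the deep history matches across runs and that otters from one population look alike, then bootstrap under the selected patterns. Publish the rule, choices and alternative curves. Any recent contrast between rivers must also appear under a common pattern. Smoothness does not prove accuracy, so compare with SMC++, and avoid interpreting the last thousand or so generations.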